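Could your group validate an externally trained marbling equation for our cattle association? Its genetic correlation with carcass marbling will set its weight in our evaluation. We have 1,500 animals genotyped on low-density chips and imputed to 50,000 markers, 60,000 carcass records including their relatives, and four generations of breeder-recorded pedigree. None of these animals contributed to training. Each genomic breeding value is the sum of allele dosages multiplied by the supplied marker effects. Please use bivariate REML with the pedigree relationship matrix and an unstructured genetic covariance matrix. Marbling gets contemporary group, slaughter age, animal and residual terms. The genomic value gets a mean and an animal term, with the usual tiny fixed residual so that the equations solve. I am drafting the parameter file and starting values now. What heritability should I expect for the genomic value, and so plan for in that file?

A fixed weighted sum of true allele dosages is perfectly additive and has no environmental component. Its heritability is therefore one, however poorly it predicts marbling, and this is the rationale for a tiny fixed residual. The proposed model requires something stronger, namely that the calculated values follow the recorded pedigree as an additive trait should.

Independence from training removes the concern about inflated validation, and 60,000 records should estimate the marbling variances well. Neither fact secures that requirement. The dosages are imputed, and although some imputation errors run in families, others are not transmitted from parent to offspring. Breeder-recorded pedigrees also commonly contain wrong parents, and no parentage verification is described. Both problems make recorded relatives resemble each other less than the model expects.

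With the residual fixed near zero, REML must explain every such discrepancy as Mendelian sampling. It would report a heritability near one by construction, while tending to inflate the genetic variance of the genomic value. That variance enters the denominator of the genetic correlation. If it were inflated by a quarter with the covariance unchanged, a true correlation of 0.50 would appear as about 0.45. The covariance can shift too, so the exact bias is uncertain, but the equation could receive the wrong weight even though the analysis converged normally.

Estimating the residual costs one parameter, which 1,500 animals should support if they include reasonable numbers of relatives. It will not repair wrong parentage, but it allows the discrepancies to show, and it can still approach zero if they are negligible.

The sensible expectation is a high heritability that falls short of one, perhaps 0.8 to 0.95, although that range is a judgement without known error rates. The file should leave the residual free, with starting values of 90% of the genomic value's observed variance for the animal term and 10% for the residual. A much lower estimate should prompt a parentage check before any weight is set.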